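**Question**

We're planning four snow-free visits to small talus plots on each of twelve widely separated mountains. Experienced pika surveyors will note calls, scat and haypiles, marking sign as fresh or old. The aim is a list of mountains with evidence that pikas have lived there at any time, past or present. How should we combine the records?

**Best answer**

People usually worry about snow hiding sign, but your timing avoids that.

Merging several kinds of evidence can be risky, because occasional slips over many empty sites add up to fictitious occupants. With pikas, old scat gets called fresh and outside calls get placed inside plots. For current plot occupancy, you would grade observations as ambiguous or unambiguous and estimate true and false detection for each sign.

To hurt you, though, a slip must change a mountain's status. Scat of the wrong age still shows that a pika lived there, and a caller beyond your plot is on the same mountain. Both mistakes may happen without altering your list.

Simply pool the signs, list every mountain with any pika evidence, and label the others "none detected".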